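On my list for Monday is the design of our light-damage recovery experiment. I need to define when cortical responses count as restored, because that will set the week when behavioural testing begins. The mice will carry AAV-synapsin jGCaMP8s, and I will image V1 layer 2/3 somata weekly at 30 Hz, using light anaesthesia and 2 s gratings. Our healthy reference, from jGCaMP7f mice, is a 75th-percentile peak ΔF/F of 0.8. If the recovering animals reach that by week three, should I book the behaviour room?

Grating-evoked peaks differ between indicators even in healthy cortex. In this preparation, jGCaMP8s gives about twice the jGCaMP7f value at the 75th percentile. My mice could therefore reach 0.8 with only half their normal response amplitude, and I would start testing too early.

I cannot get a correction from single-spike responses. Those are larger than 7f for 8f, 8m and 8s alike, yet 8f gives smaller grating peaks and 8m gives similar ones.

What I need most is an undamaged 8s group, imaged on the same schedule with the same gratings at 30 Hz. I will take each cell's peak ΔF/F at its preferred stimulus and calculate the 75th percentile across all cells. Both groups will share one baseline definition, neuropil correction and inclusion rule. Recovery each week will be the damaged group's value divided by the control value.

I expect controls near 1.6, so 0.8 in week three would not justify a booking. I will add the undamaged group now and start behavioural testing when the recovering mice reach its range.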